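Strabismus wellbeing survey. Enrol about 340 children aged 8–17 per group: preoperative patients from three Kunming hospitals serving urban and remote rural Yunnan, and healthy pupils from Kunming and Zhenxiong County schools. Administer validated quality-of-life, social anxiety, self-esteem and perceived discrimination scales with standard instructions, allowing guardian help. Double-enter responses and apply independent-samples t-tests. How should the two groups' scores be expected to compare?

I'll follow a child's experience through to the score. A visible squint can affect eye contact, invite teasing and make some visual tasks harder. By eight, children generally notice how others see them, so all four scales have something real to detect.

The first place that experience gets filtered is recruitment. Children awaiting surgery probably have more conspicuous or troubling squints, while mild cases and families unable to travel are left behind. That could enlarge the gap relative to strabismus in general, but it doesn't undermine a comparison about preoperative patients. Rural disadvantage could also lower scores independently. However, the controls come from both Kunming and Zhenxiong, so both groups should include urban and rural children. The remaining imbalance would have to be large to explain the whole difference.

Next, the feeling has to become an answer. A guardian helping may lead a child to conceal teasing, or may add their own worry, and help is probably more common in hospital, where an approaching operation adds nerves. This could shift the size of the difference either way. To erase it, concealment would have to be widespread and consistent across four scales, which seems unlikely with standard instructions and many children old enough to answer alone. I would record who received help and check the unassisted responses.

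Finally, answers become totals. Double entry leaves little room for transcription loss, and with 340 per group, moderately skewed scores won't trouble the t-tests. I estimate roughly 80% power for a difference of 0.22 standard deviations, smaller than I would expect here.

I expect the patients to have lower quality of life and self-esteem, and higher social anxiety and perceived discrimination, with clear differences in means despite considerable individual overlap. That would describe the burden among children coming to surgery, without by itself showing how much surgery will relieve.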